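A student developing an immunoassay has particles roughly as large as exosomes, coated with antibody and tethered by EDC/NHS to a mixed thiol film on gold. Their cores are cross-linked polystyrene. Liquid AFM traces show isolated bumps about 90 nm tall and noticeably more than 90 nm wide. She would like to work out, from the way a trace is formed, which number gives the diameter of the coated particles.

Take the height as the diameter. A sphere of radius R resting on a plane has its center at R and its summit at 2R. The tip touches that summit directly, so H = 2R, whereas contact with the tip's flanks inflates the width.

This reasoning fails for membrane vesicles, which such films can flatten or rupture, making poly-L-lysine/glutaraldehyde mica preferable. Cross-linked polystyrene stays spherical when tethered, so the equation holds here. She should keep her surface and average the heights of about 100 particles, expecting roughly 90 nm.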